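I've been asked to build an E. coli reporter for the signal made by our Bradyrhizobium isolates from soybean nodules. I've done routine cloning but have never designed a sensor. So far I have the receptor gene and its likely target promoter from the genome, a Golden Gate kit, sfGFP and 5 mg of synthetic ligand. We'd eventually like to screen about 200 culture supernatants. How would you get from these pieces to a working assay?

Build one plasmid, and prove it with synthetic ligand first.

1. Confirm the ligand matches your isolates. Soybean strains typically use isovaleryl-homoserine lactone, sensed by BjaR.
2. On a p15A backbone, express the receptor at three constitutive levels, separated by terminators from the target promoter driving sfGFP. Use E. coli RBSs, strong for sfGFP and ranging down to the very weak B0033 for the receptor, since excess BjaR activates without ligand. Include a receptor-free control.
3. Prepare 10 mM ligand in DMSO and freeze aliquots. Test 10 pM to 10 µM at 30°C, reading fluorescence per OD at six hours and overnight. Less receptor costs sensitivity, so choose the best fold induction at the levels in your diluted supernatants.
4. If nothing responds, put the receptor's binding box into the lux promoter, since Bradyrhizobium promoters often fail in E. coli. Failing that, use a synthase-deficient Bradyrhizobium host.
5. Screen filtered supernatants at 10% and 1%, with standards in matching medium and spiked controls. Buffer cultures below pH 7, because alkali opens the lactone.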